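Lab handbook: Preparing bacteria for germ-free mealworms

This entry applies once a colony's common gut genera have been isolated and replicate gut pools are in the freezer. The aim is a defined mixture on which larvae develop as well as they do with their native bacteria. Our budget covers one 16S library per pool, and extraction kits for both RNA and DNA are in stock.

Most people would first sequence RNA to avoid dead cells, but unequal rRNA content can inflate or change the apparent leader.

1. Sequence DNA, because the recipe needs to approximate cell numbers.
2. Divide each member's mean abundance by the members' combined abundance, so that shares total one.
3. Combine equally dense viable suspensions in those shares, because wrong ratios can make helpful strains worse than none.
4. Verify survival and weight against native-community and germ-free controls, because experience varies among labs and this may not hold for mealworms.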